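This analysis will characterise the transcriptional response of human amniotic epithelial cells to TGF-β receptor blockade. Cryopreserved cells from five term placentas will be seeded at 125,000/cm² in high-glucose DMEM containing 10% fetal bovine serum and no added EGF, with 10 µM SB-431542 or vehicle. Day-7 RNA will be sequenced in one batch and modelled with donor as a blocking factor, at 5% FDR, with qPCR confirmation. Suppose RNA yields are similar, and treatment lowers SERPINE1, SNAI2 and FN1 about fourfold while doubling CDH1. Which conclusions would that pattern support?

This pattern would support the conclusion that SB-431542 suppresses TGF-β-type signalling and keeps amniotic epithelial cells in a more epithelial, less mesenchymal transcriptional state than vehicle, provided the changes meet the FDR threshold and are confirmed by qPCR.

SERPINE1 is a direct SMAD2/3 target, so its fourfold fall indicates that the pathway was active in control cultures and was inhibited by treatment. Lower SNAI2 and FN1, together with doubled CDH1, fit restraint of the epithelial-to-mesenchymal transition that these cells tend to undergo in serum culture. General toxicity is a poor explanation, because RNA yields are similar and the epithelial marker rises as the mesenchymal markers fall. Comparing treatments within each donor accounts for baseline differences between placentas, while both arms share the same cryopreservation, medium and sequencing batch.

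The result will be reported as the day-7 response to inhibition of ALK5 and the related receptors ALK4 and ALK7, which the compound also blocks. It will include both direct pathway targets and downstream changes in cell state.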